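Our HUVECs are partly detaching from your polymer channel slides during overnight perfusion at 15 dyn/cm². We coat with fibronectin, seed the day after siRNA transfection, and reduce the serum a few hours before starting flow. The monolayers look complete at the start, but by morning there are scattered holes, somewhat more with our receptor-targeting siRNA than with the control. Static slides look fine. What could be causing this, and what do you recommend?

The likeliest cause is that transfection and serum reduction together weaken adhesion, and starting at 15 dyn/cm² then pulls off the least secure cells. Healthy HUVECs normally tolerate that shear. Since the control also develops holes, fix the general conditions before interpreting the extra loss with your receptor siRNA.

First, give the cells about 48 hours in the slide before flow, provided the knockdown lasts, and change the channel medium at least daily. Keep complete medium during perfusion, or, if your readout requires low serum, try 2% with the usual supplements. Ramp the shear, for example through 2, 5 and 10 dyn/cm² for 30 minutes each. Use the lowest effective siRNA dose, often 5 to 10 nM, with correspondingly less reagent.

The next candidate is the coating. Check that the slides have a tissue culture treated surface, and calculate fibronectin by area, aiming for roughly 2 to 5 µg/cm² for an hour. Channels hold so little liquid that a concentration suitable for dishes can fall short. Don't let the coating dry.

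Bubbles can also strip cells, although they usually leave streaks or larger bare patches. Equilibrate slides, tubing and medium in the incubator overnight, and connect without trapping air. Verify the flow rate and the slide type selected in the software too, since channel height strongly affects shear.

To separate these quickly, run untransfected and control siRNA cells in both complete and reduced serum, photographing them after connection, after the ramp and in the morning. Loss only in transfected cells points to transfection stress, and loss only in reduced serum points to the medium. Loss everywhere suggests coating or flow, while immediate damage suggests handling. If holes persist, try collagen IV or gelatin coating, or 10 dyn/cm².

Once controls stay intact, any remaining loss with the receptor siRNA may be a real adhesion or survival phenotype. Confirm it with a second siRNA at matched starting density.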